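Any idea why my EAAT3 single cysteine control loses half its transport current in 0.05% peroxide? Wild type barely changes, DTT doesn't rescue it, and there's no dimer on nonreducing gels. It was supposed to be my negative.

Most likely, peroxide is oxidizing your lone cysteine to sulfinic or sulfonic acid, which DTT cannot reverse and which gives no dimer. At 0.05%, you're applying about 15 mM.

1. Block the thiol with 1 mM NEM for five minutes, wash, then add peroxide. Protection implicates the cysteine, provided NEM leaves enough current to measure.
2. If it still declines, the mutation may have exposed a methionine. Similar sensitivity in an alanine or serine substitution would support that.
3. Try 1 µM copper sulfate for about 40 seconds, which may link the pair while sparing lone cysteines. Check wild type and both singles first. Otherwise, try 0.1 to 1 mM fresh peroxide or 10 µM copper with 30 µM phenanthroline, looking for conditions that affect only the double mutant.

If none separates them, move the cysteine. Meanwhile, count only DTT-reversible inhibition in the double mutant as evidence of crosslinking, since normalizing to wild type alone can overstate the effect.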